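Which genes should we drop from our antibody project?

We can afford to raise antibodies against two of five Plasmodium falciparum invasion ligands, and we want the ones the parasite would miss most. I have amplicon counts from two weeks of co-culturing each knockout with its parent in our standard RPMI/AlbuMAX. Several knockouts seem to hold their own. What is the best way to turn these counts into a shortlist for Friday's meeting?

Best answer: Call Friday's list provisional, because your counts rank the genes in AlbuMAX only. A ligand knockout that barely slips there can almost disappear within about five cycles in human serum. No reanalysis will recover that information, so you could be discarding your best candidate.

Before ordering antibodies, repeat the competitions side by side in 0.5% AlbuMAX II and in 10% non-immune, blood-group-compatible serum. Use the same base and erythrocytes, and keep the lots constant. Give every line two cycles alone in each medium, then combine synchronized rings 1:1 in replicate wells. Sample at the start and every cycle for seven cycles.

Check your amplicon assay against known DNA ratios, and discard readings beyond its range. Fit ln(knockout/parent) against 48-hour cycles for each well, take minus the slope as the cost, and test whether slopes differ between media. Build the shortlist from both columns of costs, keeping any gene that matters in either under consideration.

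Support for this effect comes mainly from EBA-140, so your ligands may differ. Verify the finalists with independent clones, new serum and another donor's cells. Even then, the ranking does not establish importance in patients.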